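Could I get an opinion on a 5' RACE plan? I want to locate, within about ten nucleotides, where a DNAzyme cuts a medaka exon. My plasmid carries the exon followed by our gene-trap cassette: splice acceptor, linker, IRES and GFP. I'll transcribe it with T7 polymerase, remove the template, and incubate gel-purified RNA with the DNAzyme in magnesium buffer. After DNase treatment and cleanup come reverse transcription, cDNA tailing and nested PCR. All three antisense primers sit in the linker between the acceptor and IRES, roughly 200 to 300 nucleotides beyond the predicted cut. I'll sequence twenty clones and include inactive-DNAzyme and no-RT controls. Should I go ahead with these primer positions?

The primers must lie downstream of the cut and remain on the same RNA molecule as the new 5' end. A splice acceptor between the exon and the primers could complicate this in cells, but a purified T7 transcript meets no spliceosome, so the acceptor is simply sequence. The IRES is highly structured, but it lies downstream of the primers, and reverse transcriptase travels away from it towards the exon. The resulting cDNA of 200 to 300 nucleotides is easy to amplify and sequence.

The next consideration is whether anything else could create a convincing end. Magnesium promotes background hydrolysis, and reverse transcriptase can stall at structure or in the acceptor's pyrimidine tract. Both would also occur with the inactive DNAzyme. Residual DNAzyme bound to uncut RNA could block extension or support RNase H cleavage close to the predicted site, which would be more misleading. However, DNase treatment and cleanup should remove most of it, and an inactive version with the same binding arms would reproduce the artefact. Surviving plasmid is covered by template removal, gel purification and the no-RT control.

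The usual RNA-cleaving DNAzymes leave a 5' hydroxyl, which would defeat direct adaptor ligation but has no bearing on tailing the cDNA. Tailing can blur the junction where the tail matches adjacent bases, and reverse transcriptase may add a few untemplated nucleotides, but the uncertainty is normally well inside ten. Uncut RNA gives a longer product ending at the transcription start, so it is readily distinguished. With appreciable cleavage, twenty clones should reveal a cluster of ends specific to the active DNAzyme.

The linker positions pose little risk of missing or misplacing the cut, and the experiment should go ahead with these primers as planned.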